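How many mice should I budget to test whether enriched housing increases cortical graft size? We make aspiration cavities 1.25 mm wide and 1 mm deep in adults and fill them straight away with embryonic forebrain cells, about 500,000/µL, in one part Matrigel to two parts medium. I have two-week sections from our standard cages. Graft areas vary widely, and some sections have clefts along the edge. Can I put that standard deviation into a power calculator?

Revisit your carrier first, because some of that spread may be avoidable. With such dense cells in a small cavity, Matrigel at 1:2 or 1:3 can produce inconsistent sizes and clefts against the host.

Try 1 part Matrigel to 4 parts medium. Typical stock then gives around 2 mg/mL protein. Standard advice asks for 3-4 mg/mL, but the weaker mixture generally sets well enough here and fills more evenly. Keep it cold, rinse until the bleeding ends, and deliver 1.23 µL plus roughly 0.5 µL for absorption. Give it up to half an hour before sealing, even if it looks runny at ten minutes.

This rests on little evidence, and experience elsewhere is mixed, so check 1:3, 1:4 and 1:5 with your lot. Assess area and clefts at two weeks, and compare vessels with the opposite hemisphere. The 1:5 grafts may be smaller but better vascularized.

Then estimate the standard deviation, s, using your chosen mix. For 80% power at a two-sided 5% level, you need roughly 16 × s²/d² mice per group, where d is the area difference worth detecting. Allow extra for cage effects and uncertainty in s.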